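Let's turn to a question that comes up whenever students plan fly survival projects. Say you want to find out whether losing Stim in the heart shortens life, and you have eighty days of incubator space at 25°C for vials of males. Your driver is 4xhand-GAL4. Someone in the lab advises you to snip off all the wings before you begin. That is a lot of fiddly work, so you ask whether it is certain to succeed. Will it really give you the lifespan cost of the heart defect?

You can rely on it to remove the deaths that depend on wings. It will not prove that the remaining deaths come from the heart.

When 4xhand-GAL4 knocks down Stim or Orai, many adults end up with blistered or torn wings, and carrying those wings causes much of the early death in males. Leave them on, and you count all of that as heart disease. Take them off, and you should expect more than half of the deficit to go, with roughly 12 days remaining.

Why are the wings damaged? Probably because the wing hearts fail. These little pumps are needed for wing maturation, and they express hand but not tinman. It is also possible that knockdown in hemocytes or pericardial nephrocytes contributes, or makes the flies too frail to cope. Notice that clipping works under either account, since a wingless fly cannot die of carrying bad wings.

Here is the procedure. On the day of eclosion, remove the wings from your knockdown males and from your non-targeting RNAi controls, so that both have had the same operation. Use 20–30 flies per group, and put no more than ten in a vial at 25°C. Every three days, count the dead and move the living to fresh food. Collect three independent survival curves.

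The deficit you have left is real, as are the dilated hearts and disorganized myofibrils seen with both this driver and tinC-GAL4. To tie that deficit to the heart, do the whole assay with tinC-GAL4 as well. That driver spares the wings, and it costs far less lifespan even though it impairs contractility more. Always measure a knockdown against controls with the same driver and the same wing treatment.

So fill your shelf with four clipped groups, expect a modest deficit under each driver, and make your cardiac claim when both show one.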